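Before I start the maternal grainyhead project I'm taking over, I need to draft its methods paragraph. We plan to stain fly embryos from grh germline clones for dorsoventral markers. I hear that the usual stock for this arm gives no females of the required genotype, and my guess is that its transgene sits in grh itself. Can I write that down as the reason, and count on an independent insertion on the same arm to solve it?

I can do neither. What I can state is that the common 2R FRT ovoD chromosome is zygotically lethal over grh alleles. Insertion in grh is likely but unproven, since a separate lesion could do the same. How independent 2R insertions behave is also unsettled.

My paragraph will give the lethality alone as the reason, and won't equate missing ftz-lacZ stripes with zygotic nulls. I'll take the route that works: induce FLP clones over FRT42D with maternally expressed GFP, cross to males without GFP, and pick the dark, clone-derived embryos before fixation.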